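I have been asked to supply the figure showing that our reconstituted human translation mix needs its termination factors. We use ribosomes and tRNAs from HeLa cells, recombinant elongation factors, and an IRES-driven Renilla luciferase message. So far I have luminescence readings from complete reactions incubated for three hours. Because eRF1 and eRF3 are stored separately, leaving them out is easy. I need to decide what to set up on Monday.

Most people would drop both factors and expect the light to fall severalfold. But over three hours, a mismatched aminoacyl-tRNA can probably decode the unoccupied stop codon, giving a longer luciferase that may still glow. Activity could barely move, so my figure has to rest on product size.

I need the tag at the N terminus. I will find the next in-frame stop and the transcript end, allow 0.11 kDa per extra codon, and choose a gel that resolves those extensions.

I will split every reaction between the luminometer and a Western blot, including one without eEF2 to show real loss of synthesis. The activity plot gets a linear axis with room for two nearly full bars. If a small gap matters, a pilot will give me the standard deviation, and I will need about 16 × (SD/difference)² independent reactions per condition for 80% power at 5% significance.

What counts is whether bands move up without the factors, even if some normal product remains. I must read the whole lane, since scattered product can look like lost product. I will scale up faint reactions and remove tagged elongation factor if it distorts the gel.

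An aliquot gets RNase A. A shift that survives suggests extra polypeptide, while one that vanishes indicates attached tRNA. Looking for the latter requires a neutral-pH gel and a known stalling construct.

Bright reactions would not prove contamination. For that, I will blot each cell-derived component, at its per-reaction amount, for both factors beside standards diluted to about one fiftieth of the working dose.

Finally, I will confirm the shift with a second protein, and call nothing factor-independent until an ordinary stop gives shifted products in this mix. Results differ between labs and the readthrough explanation is inferred, so my own blot has to show whether this applies here.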